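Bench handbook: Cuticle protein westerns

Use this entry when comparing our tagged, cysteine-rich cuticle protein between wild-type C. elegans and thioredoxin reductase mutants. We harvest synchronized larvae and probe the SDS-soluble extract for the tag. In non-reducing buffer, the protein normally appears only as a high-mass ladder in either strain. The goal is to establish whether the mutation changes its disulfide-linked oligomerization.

One disulfide is enough to keep a subunit in an oligomer, so fully oligomeric samples can conceal different amounts of crosslinking. Graded reduction should dismantle the less crosslinked sample first.

1. Homogenize without reductant in 100 mM N-ethylmaleimide, because free thiols can pair during extraction.
2. Prepare both strains in SDS buffer at 0, 1, 4, 10 and 30% β-mercaptoethanol in the fume hood. These are trial values, set wide because a nominally complete 4% can leave such proteins linked.
3. Give all tubes equal protein, equal waiting time and ten minutes at 98°C, since uneven reaction conditions can mimic a strain effect.
4. Pair the strains by dose and keep the wells during transfer, as the largest species lodge there.
5. Score oligomer/(monomer + dimer + oligomer), checking that it declines with dose, to confirm the assay works.
6. Repeat with new worm preparations at a dose where wild type shows clear monomer and oligomer, because matching all-or-nothing lanes settle nothing.

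Record the outcome as resistance to reductant, since these treated extracts do not reveal the proportion assembled in living worms.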